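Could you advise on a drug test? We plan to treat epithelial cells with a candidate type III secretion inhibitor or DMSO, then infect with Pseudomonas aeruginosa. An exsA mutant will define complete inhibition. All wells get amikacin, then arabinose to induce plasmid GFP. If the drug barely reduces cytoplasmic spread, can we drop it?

Not yet. Your labelling step is a second treatment, and sharing it between arms doesn't cancel it. An antibody used to track endothelial secretion, for example, traps the cargo and changes an actin drug's apparent effect.

Here, inducing GFP with arabinose can itself lower secretion and spread, by an unresolved mechanism. Your DMSO control may already be partway to the null mutant, leaving a useful inhibitor little to remove.

Give wild type a type III secretion promoter GFP reporter, and induce only the exsA mutant, with 1% arabinose. That reporter misses bacteria whose system is off, which your drug might make more common. Before rejecting the compound, therefore, also score parallel fixed wells by inside/outside antibody staining.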